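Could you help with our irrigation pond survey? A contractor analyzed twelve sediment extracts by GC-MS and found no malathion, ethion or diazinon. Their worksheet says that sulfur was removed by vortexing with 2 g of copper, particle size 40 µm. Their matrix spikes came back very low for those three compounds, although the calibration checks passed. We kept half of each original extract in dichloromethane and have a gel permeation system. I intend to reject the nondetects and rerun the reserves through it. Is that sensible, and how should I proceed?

Yes, go ahead. People sometimes abandon copper needlessly because they apply the degradation warning in EPA Method 3660B to granules about 0.4–2 mm across. Once activated with acid and properly rinsed, those preserve most of these pesticides, at least in solvent. Your contractor's 40 µm material, however, is the fine powder that the warning is about, and the failed spikes fit the ordinary explanation.

1. Mark the three pesticides' nondetects as unusable. They cannot distinguish clean sediment from residues destroyed during preparation, and no recovery factor can rescue a nondetect.
2. Check the reserves' storage records and solvent levels. Aging or evaporation would add a separate error to the repeat analysis.
3. Calibrate the gel permeation column with your usual mixture, including sulfur, and run a pesticide standard. Set collection to begin after the large molecules and to end after the targets but before sulfur, which elutes late.
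4. Pool a little of the reserves and spike three portions near the concentration you need to report. Process these first, with an unspiked portion and a solvent blank, so that you find any fault before committing the remaining material.
5. Concentrate the collected fractions gently, without letting them dry. Add the internal standard after cleanup so that any losses remain visible.
6. For each compound, subtract the unspiked result from the spiked result, divide by the amount added, and multiply by 100. Compare that recovery with your project's acceptance range.
7. Inspect m/z 64 and 256 for leftover sulfur, and examine the blank for interfering peaks. If sulfur persists, adjust the end of collection and recheck recovery.
8. Once those checks pass, filter and process all twelve reserves in the same way.

Report the new values with their recoveries and reporting limits, and explain that they replace results compromised by treatment with powdered copper.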